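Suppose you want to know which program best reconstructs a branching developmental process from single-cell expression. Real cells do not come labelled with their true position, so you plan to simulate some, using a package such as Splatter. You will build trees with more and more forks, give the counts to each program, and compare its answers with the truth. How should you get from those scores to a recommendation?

Remember that the simulator helps decide who wins. Embed a Splatter tree made with roughly default count settings, and you will often find tips and forks close to earlier segments. A program may join them by mistake. As those short-circuits increase, Monocle2's pseudotime gets considerably worse, while diffusion maps hold steady.

Now switch to sparsely sampled PROSSTT trees. Tools using Monocle2's DDRTree embedding overtake diffusion maps for pseudotime on the more complex trees, apart from the very largest. For assigning branches, diffusion maps lead on both.

The likely story is that Splatter's branches diverge too little, but the evidence is partial. Noise or embedding might merge them, so throwing out awkward trees could conceal a real weakness. You can look by comparing noise-free gaps between non-adjacent branches, relative to branch length, with those in matched trees built to diverge.

So use two differently constructed simulators, with equal bifurcation ranges and cells per branch. Show both kinds of accuracy at every bifurcation count, and recommend the program whose advantage appears on both.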